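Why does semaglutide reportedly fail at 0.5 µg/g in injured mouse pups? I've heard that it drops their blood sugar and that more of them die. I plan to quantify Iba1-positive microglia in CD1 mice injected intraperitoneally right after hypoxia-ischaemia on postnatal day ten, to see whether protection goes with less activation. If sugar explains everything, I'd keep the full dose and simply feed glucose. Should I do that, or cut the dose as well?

Only part of the story is known. Glucose does fall within 30 minutes and remains low a day later, and that dose doesn't reduce injury scores. The extra deaths are a bench observation. Hypoglycaemia might explain the deaths and lost protection, but so might dehydration or another toxicity that feeding glucose could leave untouched.

So make both changes. One immediate 0.25 µg/g injection with 2 mg/g oral glucose avoids the hypoglycaemia and protects on a par with exendin-4. Let blood readings decide any further feeds, record deaths, and compare your microglia with those of injured pups receiving vehicle and glucose.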